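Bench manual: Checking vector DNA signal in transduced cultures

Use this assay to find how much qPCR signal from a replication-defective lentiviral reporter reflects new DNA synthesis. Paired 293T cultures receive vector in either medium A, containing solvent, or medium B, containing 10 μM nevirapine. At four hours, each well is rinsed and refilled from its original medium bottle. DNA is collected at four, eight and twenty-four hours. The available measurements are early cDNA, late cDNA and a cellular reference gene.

Analyze these cultures as a standard inhibitor control. Delayed recovery matters when a nevirapine pulse ends and someone treats its removal as the start of synthesis. Here, the B wells are rinsed and refilled with medium B, so they remain in 10 μM drug until harvest. The A wells are never inhibited. Neither group has a restart to measure.

1. Set time zero at vector addition. The four-hour rinse removes free vector from both groups while leaving their drug treatment unchanged, so it does not reset the clock.

2. Harvest replicate A and B wells together and extract them in the same batch. Matching their handling keeps differences in DNA yield from looking like differences in synthesis.

3. Run standards and no-template controls for each target. Convert threshold cycles to copies only within the validated range, and report weaker signals as below the quantification limit.

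4. Divide vector copies by reference gene copies. This corrects for the amount of cellular DNA loaded. Convert to copies per cell only if you know the gene's copy number in your line, because 293T cells are aneuploid.

5. Subtract B from A at each time, separately for early and late products. The difference estimates nevirapine-sensitive synthesis. Calculate its share of the signal as (A − B)/A, and report the variation among replicates.

6. Plot both groups on the same axes. Expect A to accumulate cDNA while B stays low. Short early products escape inhibition more readily, so the late target usually separates the groups more clearly.

7. Investigate a high B signal in the usual way. Substantial signal that does not rise suggests DNA brought in with the vector, such as residual plasmid. A rising signal suggests an incomplete block and calls for checking the drug stock.

If the controls pass, report the background-corrected values directly. No recovery series or lag correction is needed.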